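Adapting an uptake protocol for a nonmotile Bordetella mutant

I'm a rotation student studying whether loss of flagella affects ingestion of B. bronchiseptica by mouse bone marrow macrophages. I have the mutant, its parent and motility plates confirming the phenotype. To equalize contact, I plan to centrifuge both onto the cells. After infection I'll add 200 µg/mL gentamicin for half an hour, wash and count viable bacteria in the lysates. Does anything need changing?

I would change both the concentration and the spin. A half-hour kill of this organism may take 1 mg/mL gentamicin. Intracellular counts can be around a hundredth of a percent of what you add, so even a 99.99% kill could leave as many bacteria outside as inside, and rinsing won't remove all the attached ones.

That dose hasn't been validated widely. For each strain, mix one well's worth of bacteria with assay medium containing 0.25, 0.5, 1 or 2 mg/mL, without macrophages. Hold at 37 °C for 30 minutes, wash, and spread the entire sample. Go with the lowest level at which repeated attempts grow nothing.

Equalizing contact is tempting, but centrifuging cytotoxic Bordetella onto macrophages hastens membrane damage and exposes ingested bacteria to the drug. Try an unspun hour at 100 bacteria per cell. Before lysing, compare lactate dehydrogenase release with uninfected controls, and cut the time or inoculum if it is raised.

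Use differential staining of surface and internal bacteria to confirm your counts and see whether the mutant simply reaches cells less often.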